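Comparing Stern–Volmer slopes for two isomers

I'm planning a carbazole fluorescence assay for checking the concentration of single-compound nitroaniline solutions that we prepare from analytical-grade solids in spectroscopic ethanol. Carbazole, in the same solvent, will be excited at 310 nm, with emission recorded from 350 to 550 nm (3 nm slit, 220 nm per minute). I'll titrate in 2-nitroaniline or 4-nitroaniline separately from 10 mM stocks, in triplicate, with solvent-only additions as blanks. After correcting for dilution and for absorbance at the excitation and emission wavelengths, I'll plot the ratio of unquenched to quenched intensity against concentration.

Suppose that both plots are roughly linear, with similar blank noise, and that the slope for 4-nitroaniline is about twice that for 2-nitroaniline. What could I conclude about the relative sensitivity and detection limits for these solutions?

My readout responds to anything that reduces the carbazole light reaching the detector, so I first ask what else could dim it. Metal ions or other aromatics might quench carbazole, which would matter in an unknown mixture. Here, though, each solution contains one analytical-grade compound in spectroscopic ethanol. An impurity at 1% would have to quench roughly a hundred times as strongly as the nitroaniline to rival its effect, which is implausible. With no nitroaniline present, I would expect the dilution-corrected ratio to stay at one, and the solvent additions test exactly that.

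Absorption is the more serious candidate. Both isomers absorb in this region, and 4-nitroaniline absorbs strongly around 370 nm, overlapping carbazole's emission. Uncorrected, that could give a steeper slope without any stronger molecular quenching. However, the plan corrects at both the excitation and emission wavelengths. The remaining error would have to supply half of the 4-nitroaniline slope to erase the difference. That is unlikely at moderate absorbances where the correction holds, and a serious breakdown at high absorbance would tend to bend the plots.

That leaves the calibration itself. The slope is the change in intensity ratio per unit concentration, so it is the sensitivity, and the detection limit is about three times the blank's standard deviation, in those same ratio units, divided by the slope. I don't need to know whether the quenching is static or dynamic to use that relationship.

I would conclude that the assay is about twice as sensitive to 4-nitroaniline and, given similar blank noise, that its detection limit is about half that for 2-nitroaniline. This holds for these single-compound ethanol solutions within the linear range, with each isomer read against its own calibration and corrected in the same way.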